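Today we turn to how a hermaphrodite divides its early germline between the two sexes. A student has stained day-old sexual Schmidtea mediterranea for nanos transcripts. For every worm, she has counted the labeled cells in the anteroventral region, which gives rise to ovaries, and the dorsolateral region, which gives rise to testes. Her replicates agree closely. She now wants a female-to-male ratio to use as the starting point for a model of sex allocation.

If she just divides one column by the other, her ratio will be about two and a half times too high. Essentially all the dorsolateral cells express piwi-1, as germ cells should, but only about two in five anteroventral cells do. The remainder are probably somatic. Because the error sits entirely in the numerator, it cannot cancel, and replication merely repeats it.

She should label nanos and piwi-1 in different colors, add DAPI, and build her ratio from cells showing both transcripts around one nucleus in individual confocal slices. Clear piwi-1 staining in nearby neoblasts and in the male cells will tell her that a negative can be believed. Could she use klf4l instead? That would tip the ratio the other way, since it catches almost every male germ cell but misses nearly half the female ones.

For now, she can estimate the ratio as (0.4 × anteroventral count) ÷ (1.0 × dorsolateral count). Those factors have little evidence behind them and apply only to day-old sexual animals of this species, so she should replace them with double-positive fractions from her own age-matched worms.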